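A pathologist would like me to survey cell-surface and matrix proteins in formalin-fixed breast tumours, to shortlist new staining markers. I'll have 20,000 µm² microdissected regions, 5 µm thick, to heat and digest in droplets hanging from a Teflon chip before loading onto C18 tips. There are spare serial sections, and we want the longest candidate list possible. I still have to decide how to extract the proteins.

Whatever recipe I borrow will probably have been developed in tubes or wells, whereas my liquid will be bounded mostly by air. An additive's worth is a balance of gains and losses, and changing the container can remove a gain while leaving the losses intact.

I'd normally reach for dodecyl maltoside (DDM), both to limit adsorption and to dissolve membrane proteins. The first benefit is probably slight on this chip. As for the second, 0.02% DDM can raise the share of membrane and extracellular proteins a little while lowering total identifications. The reason for that drop isn't known. A larger share of a smaller total needn't mean more candidates, so I could congratulate myself on enrichment while handing over a shorter list.

Since overall coverage in hanging droplets can be best with no DDM at all, my baseline will be 13 µL of 25 mM triethylammonium bicarbonate in water, heated at 90 °C for 40 minutes before digestion. Results from other labs are inconsistent, and my interest in membranes is a further reason to check. From the spare sections I'll cut five matched regions for plain buffer and five for 0.02% DDM, then search the groups separately. I'll compare absolute numbers of surface and matrix proteins, and add detergent only if it reproducibly finds more of them.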